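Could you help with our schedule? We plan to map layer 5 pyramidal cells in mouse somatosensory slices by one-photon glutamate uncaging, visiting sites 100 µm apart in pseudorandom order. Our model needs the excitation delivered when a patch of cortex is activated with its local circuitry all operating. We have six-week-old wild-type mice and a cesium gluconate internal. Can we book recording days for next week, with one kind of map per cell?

Slow rundown is the obvious concern, but your shuffled order keeps it from consistently penalising one layer.

Your flash does excite a mixed population, and such stimuli can mislead when some members restrain the others. In uncaging, parvalbumin (PV) interneurons fire first and probably prevent some excitatory neighbours from spiking, so maps understate connectivity, unevenly across layers. People who want connectivity therefore silence PV cells with halorhodopsin around each flash.

That suppression is an error only if you want to count the inputs it hides. Your model asks what gets through with the circuit operating, so inhibition belongs in the measurement.

Book next week, use your wild-type mice and leave PV cells active. Record standard maps near chloride reversal, sum EPSCs beginning 3–25 ms after each flash, subtract the expected spontaneous contribution, and report the result as drive with inhibition intact.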